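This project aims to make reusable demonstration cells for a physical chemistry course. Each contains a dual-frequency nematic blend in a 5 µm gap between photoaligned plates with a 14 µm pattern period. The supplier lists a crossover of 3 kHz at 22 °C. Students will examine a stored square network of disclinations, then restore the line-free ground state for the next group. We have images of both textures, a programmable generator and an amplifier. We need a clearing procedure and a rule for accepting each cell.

The procedure will break up the lines before standing the director upright. Simply applying a low frequency reorients the bulk, but an energy barrier separates the two textures, and enough of the network can survive to reappear after switch-off. Extra voltage does not dependably prevent this. Near crossover, although the dielectric anisotropy vanishes, the drive excites strong director fluctuations that disrupt the network.

1. We will locate the crossover at classroom temperature by finding where the field's aligning effect reverses. It rises with temperature, so the supplier's figure is only a guide.
2. We will sweep downward through it at constant amplitude. If it is near 3 kHz, our starting settings will be 9 kHz to 1 kHz at 8 Vrms over tens of seconds. The range must cover the expected drift between cool and warm days.
3. We will watch for fluctuations and line breakup, slowing the sweep or raising the voltage if lines survive. These fairly thick cells may need somewhat more voltage and tuning. Increases will be small, because heating scales roughly as frequency times voltage squared and moves the crossover.
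4. We will stay at 1 kHz until the cell is mostly vertical and free of lines, then switch off.
5. Once the texture has relaxed, we will photograph it with and without polarizers, since crossed polarizers can conceal lines.

Any patch of periodic grid will count as a failed reset. A few boundaries between shifted domains will be acceptable, and lines required by flaws in the anchoring pattern will be logged separately, since this procedure cannot remove them.

Support for the procedure is qualitative, and the best sweep speed is unknown. We will therefore accept a cell only after repeated successful cycles, rewriting the grid each time with low-frequency drive followed immediately by drive well above crossover at roughly 14 to 20 Vrms.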